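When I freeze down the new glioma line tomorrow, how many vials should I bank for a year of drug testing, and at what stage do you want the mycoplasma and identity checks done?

Aim for about 10 master vials and 20 to 25 working vials. That covers a fresh thaw every month, with spares for repeats and poor recoveries. Take samples for both checks tomorrow, and have the results before drug testing starts.

1. Freeze the master bank at the earliest passage available, at about one million cells per vial in medium with 10% DMSO, keeping it serum-free if the line grows that way. Cool at 1 °C per minute to minus 80 °C, then move to vapour-phase nitrogen the next day. If cells are short, freeze three to five vials and expand the rest.

2. Before harvesting, save medium that has been on the cells for two to three days, ideally without antibiotics, for mycoplasma PCR. Quarantine the line until it clears.

3. Send a pellet from the same harvest for STR profiling. Compare it with the patient's or supplier's reference, and search Cellosaurus for misidentification.

4. After about a week, thaw one master vial to check recovery and expand it into the working bank. Repeat both checks on that bank.

5. During testing, check mycoplasma monthly and repeat STR at the end, or if behaviour changes.

Keep experiments within about ten passages of thawing, since glioma lines drift, and split the master vials between two freezers.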